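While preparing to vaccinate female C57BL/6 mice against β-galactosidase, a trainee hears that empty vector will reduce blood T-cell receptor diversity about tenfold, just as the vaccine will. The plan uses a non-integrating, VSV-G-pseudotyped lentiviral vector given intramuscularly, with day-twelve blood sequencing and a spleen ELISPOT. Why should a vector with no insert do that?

**What causes the drop?**
T-cell expansion against the vector preparation is the likely cause, although injection, bleeding or library preparation could contribute.

**Would a weak vector ELISPOT rule that explanation out?**
No. Weak vector responses are expected after one dose, and differences in tissue, timing and what each assay counts could explain the mismatch.

**Must the cause be settled first?**
No, the same control is needed regardless. Sequence matched empty-vector mice, compare clonotypes above 1% and individual β-chain segments, and ascribe only changes beyond that control to β-galactosidase.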